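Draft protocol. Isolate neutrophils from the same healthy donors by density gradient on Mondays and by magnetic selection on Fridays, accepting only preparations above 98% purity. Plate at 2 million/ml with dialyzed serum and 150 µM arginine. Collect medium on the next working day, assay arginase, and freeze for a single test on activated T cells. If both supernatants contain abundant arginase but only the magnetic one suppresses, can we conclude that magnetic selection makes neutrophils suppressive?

Comments. Contaminating cells would be most people's first concern, but the shared purity requirement makes them an unlikely explanation.

The phrase "next working day" gives the two groups unequal incubation times. That matters greatly whenever a sample holds opposing activities that develop at different speeds, because identical cultures can then give opposite results simply by being stopped at different ages.

Monday's cells condition their medium for 24 hours, and Friday's for 72. The first supernatant should favor proliferation and the second should stop it, even if isolation makes no difference. You would credit the magnets with the work of the weekend.

Neutrophils release a small T cell stimulant within minutes, whereas arginase takes about 48 to 72 hours of conditioning to dominate by depleting arginine. High enzyme activity in both samples therefore doesn't make them comparable. The exact timings rest on limited evidence, so locate the switch for each method:

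1. Split each blood draw between both isolations on the same day.
2. Harvest both at 30 minutes and 24, 48 and 72 hours.
3. Run each with and without 1 mM nor-NOHA from plating, including inhibitor-only controls.
4. Measure arginine at every harvest.
5. Normalize proliferation to the same T cell donor's activated medium control, and compare methods only at matching conditioning times.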